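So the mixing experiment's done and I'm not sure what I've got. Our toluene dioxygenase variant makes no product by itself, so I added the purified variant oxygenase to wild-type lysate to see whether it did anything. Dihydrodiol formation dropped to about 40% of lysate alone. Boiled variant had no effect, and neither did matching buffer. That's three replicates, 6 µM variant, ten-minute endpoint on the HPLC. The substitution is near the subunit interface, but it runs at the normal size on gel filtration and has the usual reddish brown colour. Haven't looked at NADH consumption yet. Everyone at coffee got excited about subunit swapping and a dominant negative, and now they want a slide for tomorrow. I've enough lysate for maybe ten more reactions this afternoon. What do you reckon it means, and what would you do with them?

My best bet is that the variant competes for ferredoxin. An assembled but inactive oxygenase can still dock it, and 6 µM may well exceed the wild-type oxygenase in your lysate. Even active oxygenase in excess can slow some multicomponent systems, probably by tying up scarce partners. That may not hold for yours, so you need a wild-type control. Next comes uncoupling, which burns NADH and can make peroxide. Swapping is least likely, since these hexamers are generally stable and ten minutes is short. Boiling would abolish all these effects.

I'd run five pairs, each with and without variant, and compare percentage inhibition:

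- Repeat the original conditions as your reference.
- Add 10 to 20 µM ferredoxin, or lysate from a ferredoxin-only strain. Relief supports competition.
- Add an extra 2 mM NADH. Relief suggests depletion.
- Add about 500 U/mL catalase. Relief implicates peroxide.
- Preincubate for an hour before adding NADH and substrate. Stronger inhibition would make swapping worth pursuing, ideally by pulling down differently tagged subunits.

If you have purified wild-type oxygenase, postpone the preincubation pair and test it in lysate at 1.5 and 6 µM. A similar drop at 6 µM points to surplus oxygenase rather than your substitution.

Without spare ferredoxin, use that pair to follow NADH at 340 nm, where faster consumption despite less product indicates uncoupling. If volume allows, sample every reaction at two and ten minutes, as competition should show immediately while depletion worsens with time. With single pairs, trust only large changes.

For tomorrow, title the slide "Added variant lowers activity in wild-type lysate" and show your replicates and controls, with the mechanism marked as open.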